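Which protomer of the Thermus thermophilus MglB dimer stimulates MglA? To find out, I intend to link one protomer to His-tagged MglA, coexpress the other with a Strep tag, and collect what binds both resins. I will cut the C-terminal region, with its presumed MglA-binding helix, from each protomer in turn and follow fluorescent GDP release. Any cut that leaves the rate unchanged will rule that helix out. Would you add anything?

You could rule out a helix that matters. With the Myxococcus proteins, cutting the linked protomer partly disassembles the purified complex, yet GDP release hardly suffers. My own suspicion is that liberated full-length dimers lend their helices.

In case Thermus does likewise, incubate every construct at your assay's concentration and temperature, in its buffer, for its duration. Then gel-filter and identify the peaks by light scattering or subunit ratio, never by position alone. Compare hydrolysis with the linked wild type too. Assign protomer roles only from constructs that survive the incubation whole.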